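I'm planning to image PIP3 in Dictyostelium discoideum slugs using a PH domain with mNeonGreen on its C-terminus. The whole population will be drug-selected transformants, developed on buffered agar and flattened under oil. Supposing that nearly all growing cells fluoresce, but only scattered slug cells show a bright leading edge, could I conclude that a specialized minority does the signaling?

You would be treating darkness as inactivity, which assumes that the sensor is still there after the cells have changed state. Development can make a previously stable protein short-lived, and a cell without a sensor reports nothing, whatever it is doing.

Your apparent specialists could simply be the last cells holding any probe, so you would underestimate how widespread signaling is. An inactive cell should still have fluorescent cytoplasm, so look for that.

Fusions that leave mNeonGreen's C-terminus free can fade from most slug cells, probably by degradation, while rare cells remain correctly labeled. This isn't seen in every lab, so check yours. Make PH-Achilles, using that yellow protein in the last position, and also mNeonGreen-linker-PH if your domain tolerates it, although reversal has been shown to help only for Lifeact. Keep the vector, promoter and settings constant, and compare growing cells with roughly ten slugs each. Count signaling cells only with a probe that remains visible throughout the slug.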